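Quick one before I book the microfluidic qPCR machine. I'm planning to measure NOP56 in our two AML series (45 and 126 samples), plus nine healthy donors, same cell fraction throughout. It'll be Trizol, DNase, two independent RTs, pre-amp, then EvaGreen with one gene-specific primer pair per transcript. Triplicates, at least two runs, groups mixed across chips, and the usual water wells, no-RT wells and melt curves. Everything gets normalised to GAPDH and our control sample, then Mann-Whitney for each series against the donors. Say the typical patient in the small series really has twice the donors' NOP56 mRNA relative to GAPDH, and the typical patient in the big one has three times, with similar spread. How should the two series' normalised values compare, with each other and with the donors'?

With the same cell fraction throughout and the groups mixed across chips, a distortion would need to come from something in the workflow that treats NOP56 and GAPDH differently in one group than in another.

Relying on one primer pair is a reasonable thing to question. A pair that amplifies a little poorly gives a largely shared offset, which cancels against your control sample. Imperfect efficiency can also stretch the fold-change, but only modestly: at 90% efficiency during the qPCR, assuming perfect doubling would turn true values of 2 and 3 into roughly 2.1 and 3.3. To erase the gap between the series, an off-target product or a variant under a primer would have to shift one series by about 0.6 cycles. A substantial side product would usually show in your melt curves, and nothing suggests that the series differ systematically at the primer sites.

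The preparation has side effects too. Trizol can leave phenol, salt and genomic DNA behind, and heating RNA in DNase buffer can fragment it. However, short amplicons tolerate modest fragmentation, and general losses or inhibition largely cancel against GAPDH. Your DNase step and no-RT wells cover GAPDH pseudogene signal. None of this is likely to produce a 50% bias confined to one series.

You should see the small series centred at about twice the donors' typical value and the large series at about three times, making the large series about 1.5 times the small one. Their delta-Ct values should be about 1 and 1.6 cycles below the donors', with individual patients probably overlapping between series. If your control sample is not a typical donor, all three groups will be rescaled together and the 1:2:3 ratio will hold. The larger series will probably give the smaller Mann-Whitney p-value, but its extra samples do not inflate its fold-change. Go ahead and book the machine.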